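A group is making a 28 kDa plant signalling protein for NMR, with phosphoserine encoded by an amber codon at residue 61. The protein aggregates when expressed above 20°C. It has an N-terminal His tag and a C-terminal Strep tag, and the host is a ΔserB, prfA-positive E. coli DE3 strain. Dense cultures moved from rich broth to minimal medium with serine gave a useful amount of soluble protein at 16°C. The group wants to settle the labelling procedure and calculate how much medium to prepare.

Most people would keep the dense culture and cold induction and simply substitute labelled nutrients. Following each chain through translation shows why that is right here.

Let P be the number of chains that receive phosphoserine, M the number that receive an ordinary residue from a near-cognate tRNA, and T the number that stop at the amber codon. Purifying full-length protein discards T. The measured yield is then P + M, and the phosphorylated fraction, before any phosphate loss, is P/(P + M).

Now suppose that culture conditions make phosphoserine delivery inefficient. Without release factor 1, the chains lost from P largely join M. Yield holds up while the fraction collapses. This is why hosts lacking that factor should be grown at low density in complete labelled medium and induced warm.

This host is prfA-positive, and prfA encodes release factor 1. Chains lost from P therefore mostly join T. Poor incorporation costs yield, but the full-length material remains largely correct. Warming the culture would only aggregate this protein, so the familiar procedure follows.

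1. Grow fresh cotransformants to high density in rich, non-inducing medium with selection.
2. Pellet them gently and resuspend them in labelled minimal medium at the density already used. Supply serine for the ΔserB cells, in labelled form if uniform enrichment matters.
3. Let the cells recover, cool them to 16°C, and induce and harvest as before.
4. Purify through the Strep tag. The 60-residue fragment has only the His tag and washes away.
5. Run a Phos-tag gel with an unphosphorylated control. Calculate f as shifted intensity divided by the sum of shifted and unshifted intensities. Confirm by mass spectrometry, where dephosphorylation subtracts 80 Da.
6. Calculate the volume as V = W/(Y × f × R). Here W is the phosphoprotein mass wanted, Y is purified yield per litre, and R is recovery from any further separation.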